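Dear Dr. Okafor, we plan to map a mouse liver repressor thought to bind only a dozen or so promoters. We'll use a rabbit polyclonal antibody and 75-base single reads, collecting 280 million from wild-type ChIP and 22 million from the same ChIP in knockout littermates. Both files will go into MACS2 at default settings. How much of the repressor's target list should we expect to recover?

Most people would worry about a polyclonal binding other proteins, but your knockout ChIP controls for that.

I would look instead at the unequal amounts of data on the two sides of your comparison. Software usually bridges such a gap by arithmetic, and shrinking a large dataset's counts need not give the answer that a smaller dataset would have given.

Your ChIP is about thirteen times deeper than its control, and MACS2 will scale it down. For a factor with few sites, that can lose real peaks, so you might recover only half and take bound promoters for unbound ones. Nobody has established why. The evidence comes from one factor and an early MACS2 version, so measure the loss yourself.

Internal scaling is no substitute for subsampling. Before removing duplicates, draw five random ChIP subsets of about 28 million reads with `samtools view -b -s 1.1`, changing the seed before the decimal point each time. Call each against the knockout at q = 0.05. Call the full library too, but if it gives fewer peaks, don't base your list on it.

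Then test completeness. Estimate fragment length, L, by strand cross-correlation, and call each subset again with `-p 0.001 --scale-to large --nomodel --extsize L`. Run irreproducible discovery rate (IDR) analysis on every pair of these noisy lists, keeping peaks that consistently pass 0.01. If they match the default subset calls, strict thresholds are probably hiding little. Confirm those sites by ChIP-qPCR against the knockout.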